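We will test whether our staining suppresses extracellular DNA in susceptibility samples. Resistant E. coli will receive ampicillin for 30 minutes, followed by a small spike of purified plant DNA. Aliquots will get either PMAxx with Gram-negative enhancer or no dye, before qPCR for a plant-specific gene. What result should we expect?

Comments: A drug precedes an indirect readout, so it could alter detection itself, as calcium chelation can erase the membrane-damage marker galectin-8 without preventing damage. After ampicillin, enhancer can silence resistant E. coli despite sound live and heat-killed controls, whereas tetracycline needs it. Susceptibility calls therefore require drug-specific conditions, chosen with exposed resistant and susceptible strains.

Your bacteria may well be silenced too. However, your target has no envelope and meets the dye regardless. Expect much later amplification with dye, and proceed unchanged.

1. Split the spiked suspension, giving one half 25 µM PMAxx and 1× enhancer.
2. Keep both dark for 10 minutes, then illuminate for 10 minutes on ice.
3. Report the plant gene's Ct with dye minus its Ct without.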